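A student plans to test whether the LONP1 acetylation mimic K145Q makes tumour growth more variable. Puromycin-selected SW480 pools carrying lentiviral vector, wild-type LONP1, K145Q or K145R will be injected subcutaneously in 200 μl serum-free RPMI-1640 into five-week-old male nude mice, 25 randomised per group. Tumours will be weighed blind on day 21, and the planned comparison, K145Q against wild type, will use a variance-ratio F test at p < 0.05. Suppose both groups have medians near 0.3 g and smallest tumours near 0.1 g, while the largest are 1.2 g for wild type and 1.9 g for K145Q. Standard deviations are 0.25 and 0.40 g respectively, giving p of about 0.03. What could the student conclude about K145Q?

The variance ratio is (0.40/0.25)², or 2.56, which gives p of about 0.03 with 24 degrees of freedom in each group. That p value assumes normally distributed weights, and these clearly are not. In both groups the smallest tumour lies only 0.2 g below the median, while the largest lies 0.9 or 1.6 g above it. Both distributions have a long right tail, as expected when growth is multiplicative.

A comparison of means with 25 mice per group would tolerate a fair amount of skew, but the F test for variances does not. With long tails, sample variances fluctuate far more than the test allows for, so its false-positive rate can be several times the nominal 5%. Larger groups do not cure this.

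Here a single animal can account for the difference. Taking the K145Q mean as roughly 0.4 g, the 1.9 g tumour contributes about 2.25 g² to a total sum of squared deviations of 3.84 g², or nearly 60%. The other 24 tumours would have a standard deviation of roughly 0.26 g, almost the same as wild type. That is no reason to discard the tumour, but it shows how little the result rests on. Two samples from the same skewed distribution could easily have maxima of 1.2 and 1.9 g.

The student should plot every weight and replace the planned test with a robust comparison of spread, such as a Brown–Forsythe test on log weights. With such similar medians and minima, it would probably not be significant. Any difference that did remain should be repeated with independently transduced pools.

The student could not conclude from these results that K145Q makes tumour growth more variable. Typical tumour weight looks similar to wild type, and a difference in variability is neither established nor excluded.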